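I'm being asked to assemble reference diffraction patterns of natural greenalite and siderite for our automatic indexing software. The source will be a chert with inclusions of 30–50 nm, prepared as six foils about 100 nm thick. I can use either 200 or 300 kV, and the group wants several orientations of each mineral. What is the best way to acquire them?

A reference ought to represent one substance, yet each of mine comes packed inside another crystal. Under those conditions the signals mix as well as overlap, because diffracted beams are scattered again on their way through. Even with the quartz spots deleted, my templates would retain spots at mineral-plus-quartz and mineral-minus-quartz positions. The software would treat accidents of host orientation as diagnostic, and could miss the same mineral elsewhere.

I can remove them at the microscope. At either voltage, quartz in foils like these is known to amorphize earlier than the two minerals, though not why. With no dose threshold to go on, I'll find a working exposure on a surplus grain. For each entry I'll take a preliminary pattern, then spread an imaging-strength beam over the selected area until the quartz leaves just a halo near 4 Å. I'll reject grains whose spots move or that develop new ones. Each new tilt may bring crystalline quartz into the path, so I'll irradiate again as necessary and blank the beam between recordings. No grain goes in as greenalite until an edge-on view shows both 7.2 Å basal planes and the roughly 23 Å superlattice.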